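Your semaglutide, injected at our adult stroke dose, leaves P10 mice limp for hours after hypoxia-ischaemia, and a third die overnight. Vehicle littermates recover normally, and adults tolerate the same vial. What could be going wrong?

Most likely the adult dose is making the injured pups hypoglycaemic. Semaglutide rarely does this in adults, but in injured pups glucose can fall within 30 minutes and stay low for a day or more, which can worsen brain injury and mask protection. Your controls make a bad vial or the vehicle unlikely. Pause that dose, involve your vet, and check these causes:

- Low glucose comes first, but needs confirming. Check both groups before dosing and at 30 minutes, 2 hours and 24 hours. If it falls, give 2 mg/g glucose orally, recheck and repeat as needed, especially before leaving them overnight.
- Dehydration can follow, since semaglutide suppresses intake and slows gastric emptying. Track weight. For pups that are dry or too limp to swallow, give warmed 5% dextrose in saline, about 10 mL/kg subcutaneously, and recheck glucose.
- Chilling can compound it, as limp pups get left outside the nest. Measure their temperature and keep both groups equally warm.
- A dilution error is easy at this size. A 5 g pup needs a fifth of the amount given to a 25 g adult, so recheck the calculation and dilute to inject about 50 µL.

Next, pilot single injections of a thirtieth and a tenth of the adult dose in a few pups, going to a third or a half only if those are tolerated. Use injured pups, since healthy ones may tolerate more, and give drug and vehicle groups the same glucose support. Aim for protection with normal glucose and no excess deaths. Dose in the morning, after an hour or two of nursing, with humane endpoints agreed. Trust weight gain over milk spots, which slow emptying can preserve.

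If low doses still cause trouble, delay treatment or try exendin-4, which clears much faster and seems less likely to cause hypoglycaemia.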